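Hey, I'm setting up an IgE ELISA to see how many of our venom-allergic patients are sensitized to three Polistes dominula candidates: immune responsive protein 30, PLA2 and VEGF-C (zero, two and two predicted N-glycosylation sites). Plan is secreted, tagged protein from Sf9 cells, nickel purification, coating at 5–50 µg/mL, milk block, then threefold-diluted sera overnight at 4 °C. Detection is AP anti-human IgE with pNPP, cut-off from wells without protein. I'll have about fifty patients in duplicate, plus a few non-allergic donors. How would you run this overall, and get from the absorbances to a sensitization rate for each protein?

It helps to follow each protein from the cell to the well. In the Sf9 secretory pathway it folds and forms its disulfides, and PLA2 and VEGF-C may pick up glycans. If those carried core α1,3-fucose, the anti-carbohydrate IgE common in venom-allergic patients could inflate your rates. However, Sf9 cells make mainly short mannose glycans with α1,6-fucose and little or no α1,3-fucose, unlike High Five cells. That makes substantial inflation unlikely, and immune responsive protein 30 has no predicted site anyway. An anti-horseradish peroxidase blot would confirm it cheaply.

After nickel elution and buffer exchange, the protein adsorbs to plastic. Some molecules will bury or lose epitopes, but your coating range should leave plenty accessible, and a cold night in serum is gentle. During that night IgE also meets the milk block, so an occasional milk-reactive serum could give a signal without recognizing venom protein. That patient's own blocked, uncoated wells will reveal it.

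I'd run it essentially as planned. Check purity, choose the lowest coating concentration that gives a plateau for each protein, and confirm coating through the tag. Put each serum's coated and uncoated duplicates on the same plate, include a known positive serum–allergen pair, and read at 405 nm after a fixed development time. Average the duplicates and set the cut-off beforehand, for example at the mean of the no-protein wells plus three standard deviations. Count a patient as positive when the signal exceeds that cut-off and is clearly above their own blank, and check that the non-allergic donors fall below it. Each sensitization rate is then positives divided by evaluable patients, with a Wilson interval: 15 of 50 would be 30%, with a 95% interval of about 19–44%. You can reasonably report those rates as IgE sensitization to the proteins, with basophil activation as the follow-up for functional relevance.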